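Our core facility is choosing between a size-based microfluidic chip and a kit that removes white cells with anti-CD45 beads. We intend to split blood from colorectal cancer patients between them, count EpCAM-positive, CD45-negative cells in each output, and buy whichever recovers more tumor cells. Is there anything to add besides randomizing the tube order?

Yes, change how you count. Some genuine colorectal tumor cells in blood are CD45-positive, with copy-number alterations confirming their identity in metastatic disease. The beads target a marker those cells carry, and your readout ignores any that the chip retains. The devices could therefore appear tied despite different yields.

Fc-block both outputs and stain for viability, EpCAM and CD45, plus a single dump channel of CD3, CD14, CD16, CD19, CD20 and CD56. Tally live, dump-negative, EpCAM-positive cells in two columns according to CD45. Give dump-positive, EpCAM-positive events a third column, since CD3, CD14 or CD16 appears on tumor cells in certain other cancers. Inspect images to weed out doublets and white cells before accepting any tally, and get single-cell copy-number profiles if you can.

Also stain undepleted mononuclear cells from 5 mL of each draw. Treat that as a comparator rather than 100% recovery, because this staining scheme misses an unknown share itself. Run matching volumes from healthy donors for background.

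Buy the device that delivers more verified tumor cells across all three columns.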